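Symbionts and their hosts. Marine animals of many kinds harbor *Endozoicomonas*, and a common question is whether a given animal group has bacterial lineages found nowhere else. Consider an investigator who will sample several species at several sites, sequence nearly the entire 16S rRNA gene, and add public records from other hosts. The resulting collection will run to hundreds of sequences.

The natural move is to draw one tree and look for branches occupied by one host group. That overstates the evidence. Trees inferred by likelihood, parsimony and Bayesian methods from such data disagree on about two-thirds of their splits in each pairwise comparison, a split being the division of sequences made by one branch. The cause is not known, and the disagreement is there even among sequences of a single gene copy type.

Copy type is considered because one genome can contain divergent 16S genes, which could cluster by copy instead of by organism. As a precaution, although one without demonstrated benefit, classify new and public sequences, retain the dominant type, and count each host's losses.

Then realign with outgroups and apply all three methods to the same alignment, verifying Bayesian convergence. Express their disagreement as the relative Robinson-Foulds distance, the proportion of unshared splits. Finally, form the strict consensus by keeping only clades that every tree contains. Little resolution remains, yet several host-specific clades do.

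Declare a clade host-specific when it survives and comes solely from one host group, across several species and sites. Describe one that fails to survive as unresolved.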